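In a greenhouse tray of Arabidopsis infected with Verticillium, the plants closest to normal height may hold the most fungus. Speed of development probably connects the two, with slow families more stunted but less colonised. A breeder choosing by appearance could select for susceptibility.

Food scientists face a similar trap when calcium makes a heated lentil gel easier to squash. Enlarged air bubbles are probably responsible, and the protein network may be as stiff as before. Both tests seem to pick up a bystander trait along with the intended one.

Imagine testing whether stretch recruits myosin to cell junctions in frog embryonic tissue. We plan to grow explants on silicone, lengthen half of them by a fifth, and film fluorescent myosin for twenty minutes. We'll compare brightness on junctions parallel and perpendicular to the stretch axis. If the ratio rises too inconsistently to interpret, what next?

Stretching rearranges the very objects being sorted, and when a treatment changes a bystander trait, the score can follow that trait instead. Here the bystander is direction. In fly embryos, a pull can swing already bright junctions towards an axis, mimicking recruitment. Frog explants whose bright junctions happen to swing into the parallel class could look like strong responders. Laboratories differ even on flies, so this remains a possibility to check.

Before stretching harder, reanalyse the films. Fit a wave, repeating every 180°, to brightness against junction angle around each cell. Its amplitude gives polarity strength whichever way the cell points. Compare that amplitude and its rate of change between stretched and resting explants, and track direction separately. Polarised recruitment should alter the amplitude, while rotation alone should shift the direction.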